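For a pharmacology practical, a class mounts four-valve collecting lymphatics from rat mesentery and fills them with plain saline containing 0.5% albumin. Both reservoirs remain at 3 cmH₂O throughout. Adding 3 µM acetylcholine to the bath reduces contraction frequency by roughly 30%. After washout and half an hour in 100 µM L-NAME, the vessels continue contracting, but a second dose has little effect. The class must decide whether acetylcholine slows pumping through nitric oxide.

Question 1. When does a segment of this length give a misleading negative result?

The difficulty arises when imposed flow is the stimulus. At gradients up to 4 cmH₂O, healthy three- or four-valve segments in albumin saline rarely slow, probably because resistance limits shear. Flow experiments therefore call for two-valve segments or 1 mM luminal L-arginine.

Question 2. Does the class need either change?

It does not. The reservoirs are at equal pressure, and the stimulus is a drug that activates the endothelium directly. Its action does not depend on driving enough fluid through the vessel, so long segments are suitable. Adding arginine would only complicate matters, because it competes with L-NAME.

Question 3. How should the recordings be analysed and interpreted?

The students should make the ordinary within-vessel comparison. They calculate the percentage fall in frequency from the baseline preceding each acetylcholine dose, then compare the falls with and without L-NAME. No supplement opposed the blocker and contractions persisted, so the loss of slowing supports mediation by nitric oxide.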